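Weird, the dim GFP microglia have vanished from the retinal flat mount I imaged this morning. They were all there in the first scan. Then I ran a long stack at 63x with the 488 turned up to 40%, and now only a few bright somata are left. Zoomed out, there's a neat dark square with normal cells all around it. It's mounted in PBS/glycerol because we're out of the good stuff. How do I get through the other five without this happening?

You photobleached that field, and the dark square is the footprint of your 63x scan. A long stack at 40% with no antifade takes out the dim cells first. The other five should be fine with much less light.

Start the 488 at about 1 to 2% and try to stay below 5%, though percentages vary between instruments. Use the most sensitive detector available, raise the gain before the laser, and open the pinhole to 1.5 Airy units if you can spare some sectioning. Keep dwell time around 1 µs with no more than two averages. For counts and general morphology, a 20x or 40x with 1 µm steps is usually enough. Limit the stack to the layers you need, save 63x for fine processes, and take your overview first. Focus in a neighboring field and stop live scanning whenever you aren't adjusting something.

Test this on a spare area of the retina you've already bleached. Run the full stack twice and compare the same dim cells. If they lose more than roughly 10%, reduce the power or number of slices. Once it passes, use the same settings for all five, and keep them cold and dark while they wait.

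If you can, borrow some antifade and remount, since five retinas need very little. You can also make it with 0.5% n-propyl gallate in 90% glycerol buffered with Tris to about pH 8, which suits GFP. It dissolves slowly, so warm it gently. If the dim cells still need too much light, use a spinning disk, or stain with anti-GFP and a photostable secondary such as Alexa Fluor 488.

The bleached square won't recover usefully, so use your first scan for that area and exclude the faded stack from measurements. Anti-GFP can often reveal those cells again because the protein is still there, and Iba1 staining will show the microglia regardless.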